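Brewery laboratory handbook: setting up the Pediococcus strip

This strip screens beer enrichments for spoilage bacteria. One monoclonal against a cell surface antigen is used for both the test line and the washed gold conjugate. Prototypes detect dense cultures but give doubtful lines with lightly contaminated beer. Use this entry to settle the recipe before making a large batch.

1. Prepare conjugates at 0.5, 1, 1.5 and 2 times the lowest loading that prevents salt aggregation. Heavier coating can hide capture sites, even after washing.
2. Run each at OD 0.5, 1, 2, 4, 6 and 8 at constant volume, because extra particles can help or hurt.
3. Compare duplicate weak positives and uncontaminated beer. Keep the strongest stable condition with clean blanks, since excess gold can raise background.
4. Confirm with replicated dilutions, because findings conflict between labs. Some strips peak near OD 0.5, while others improve until background limits them at OD 4–6.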